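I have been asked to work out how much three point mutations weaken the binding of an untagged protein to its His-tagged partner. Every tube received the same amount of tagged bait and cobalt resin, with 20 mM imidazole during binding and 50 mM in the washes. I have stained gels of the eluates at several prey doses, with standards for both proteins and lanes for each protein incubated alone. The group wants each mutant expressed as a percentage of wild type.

My first decision is the denominator. Recovered bait is tempting, but these washes can strip bait, and bound prey may help it stay on. If wild type retained twice as much bait as a mutant, dividing would double that mutant's apparent relative binding. Nobody knows how common this is, so I need to look at our own lanes.

I will convert the bands to pmol with each protein's standards on the same gel, then plot recovered bait against prey dose, starting from bait alone. Only if independent replicates show nothing beyond random scatter will I divide by it.

Otherwise, having checked that washes and loaded fractions were equal, I will rely on the fixed input. Bound prey is prey recovered with bait minus prey recovered without it. The percentage I want is 100 × bound mutant / bound wild type at the same dose.

Bait gets its own panel, since a rise with wild type alone supports binding. I will label the percentages semiquantitative, because they reflect retention too, and suggest confirmation with biotin-immobilized prey.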